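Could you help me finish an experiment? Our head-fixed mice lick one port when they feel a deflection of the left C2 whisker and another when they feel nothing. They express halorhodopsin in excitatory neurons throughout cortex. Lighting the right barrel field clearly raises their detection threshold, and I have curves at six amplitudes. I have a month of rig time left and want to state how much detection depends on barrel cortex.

Most people would add the left barrel field as a control and subtract. That can exaggerate the deficit, because silencing one hemisphere can shift choices toward "no" when it is contralateral to the whisker and toward "yes" when it is ipsilateral. Even your comparison with laser-off trials may contain bias.

Spend the month interleaving right, left, simultaneous bilateral, off-brain light and laser-off trials. The bilateral condition matters most, since it can cancel the bias. Match light per site, record to confirm comparable suppression, and run every amplitude, including zero, in every condition.

Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) to each, and compare with laser-off. Look for opposite unilateral shifts in b0 and false alarms that disappear bilaterally. If they do, take the remaining bilateral drop in b1, the sensitivity, as the sensory contribution. It may be much smaller than your curves suggest, so use your between-mouse variability to judge whether you need more animals.

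Results differ among labs, so verify cancellation in your mice before relying on it.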